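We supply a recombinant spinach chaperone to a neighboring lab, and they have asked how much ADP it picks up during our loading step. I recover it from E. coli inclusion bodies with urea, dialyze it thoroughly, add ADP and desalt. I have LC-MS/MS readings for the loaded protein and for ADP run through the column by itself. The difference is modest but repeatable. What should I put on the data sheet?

Normally you would subtract the ADP-only reading, but that credits your loading step with any nucleotide the chaperone brought from E. coli. Urea and dialysis can leave both ADP and ATP behind.

Take unloaded protein from the same lot, plus a buffer blank, through identical incubation, desalting and extraction. Subtract the corresponding blank from each protein sample, then divide by its recovered monomer, in moles. List loaded content, unloaded content and their difference, with uncertainties. That difference is the net uptake. Residual amounts are probably small but poorly documented, so test every lot.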